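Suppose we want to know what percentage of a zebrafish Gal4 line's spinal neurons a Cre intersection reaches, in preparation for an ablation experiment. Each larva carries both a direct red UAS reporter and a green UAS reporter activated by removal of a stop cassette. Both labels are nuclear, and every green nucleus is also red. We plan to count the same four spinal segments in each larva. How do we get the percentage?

Begin with how the two counts arise. Gal4 activates the red reporter in a set of R cells. The green reporter appears in G cells, where the cassette has been removed and expression is detectable. Write G = B + X, where B cells carry both colours and X cells are green only. The share of the red population reached is B/R, so G/R gives that share only when X is zero.

When the parent and intersection are counted with different reporters in separate animals, X is unknown and division is unsafe. There is a split-GAL4 line in the adult female fly abdominal ganglion whose three major transmitter intersections, counted that way, add up to nearly twice the parent.

Here, however, both reporters are in one larva and every green nucleus is red. Membership is verified cell by cell, so X = 0 and G = B. It follows that

percentage reached = 100 × G/R,

and the number of red cells not reached is R − G.

The procedure is therefore the ordinary one.

1. Image the full depth of the four segments in both channels, keeping the settings constant between larvae.
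2. Mark each red nucleus once, following it through adjacent optical sections, to obtain R.
3. Score each marked nucleus for green against a fixed threshold to obtain G.
4. Calculate the percentage and the remainder for each larva.
5. Report their means and standard deviations with the number of larvae, since the animal is the independent unit.

The remainder consists of actual cells that can be pointed to in the image, namely the red neurons without green label. Use the mean of 100 × G/R as the intersection's coverage when planning the ablation.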